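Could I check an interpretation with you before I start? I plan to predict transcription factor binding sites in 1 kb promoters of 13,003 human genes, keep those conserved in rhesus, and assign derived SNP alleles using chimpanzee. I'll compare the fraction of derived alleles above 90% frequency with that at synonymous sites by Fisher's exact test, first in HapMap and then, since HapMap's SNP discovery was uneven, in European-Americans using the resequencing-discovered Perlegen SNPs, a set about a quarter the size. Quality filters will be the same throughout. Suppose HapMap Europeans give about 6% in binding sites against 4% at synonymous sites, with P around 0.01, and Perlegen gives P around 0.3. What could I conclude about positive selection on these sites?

You could conclude only that HapMap shows an excess consistent with positive selection, which Perlegen has neither confirmed nor ruled out.

It is tempting to read the lost significance as the removal of a discovery bias, but what would Perlegen give if the difference were entirely real? A P of 0.01 corresponds to about 2.6 standard errors. With a quarter of the SNPs, the standard error roughly doubles, so the same 6% against 4% would sit about 1.3 standard errors from zero, giving P near 0.2. You would reach significance only about one time in four. A P of 0.3 is therefore unsurprising with a real effect, and also with none.

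I would compare the odds ratios and their confidence intervals, remembering that the datasets share SNPs. Perlegen's interval will probably include both 1 and HapMap's value of about 1.5. To separate selection from uneven discovery, you need uniformly ascertained SNPs at roughly HapMap's numbers or more, such as those from 1000 Genomes sequencing.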